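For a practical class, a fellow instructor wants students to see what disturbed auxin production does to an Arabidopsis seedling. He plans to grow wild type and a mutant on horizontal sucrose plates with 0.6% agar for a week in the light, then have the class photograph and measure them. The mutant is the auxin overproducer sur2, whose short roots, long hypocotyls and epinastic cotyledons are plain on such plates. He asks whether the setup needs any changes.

Growth conditions need special care when the aim is to reveal a slight shortage of auxin. The weak mutant wei8-1, for example, has nearly normal root length on flat plates in the light, but shows severe root defects on vertical 1% agar after three days of darkness and four of light. This class will use sur2, which makes too much auxin and is already conspicuous under the planned conditions. There is no faint phenotype to bring out. He should keep the horizontal plates and run the practical as written.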